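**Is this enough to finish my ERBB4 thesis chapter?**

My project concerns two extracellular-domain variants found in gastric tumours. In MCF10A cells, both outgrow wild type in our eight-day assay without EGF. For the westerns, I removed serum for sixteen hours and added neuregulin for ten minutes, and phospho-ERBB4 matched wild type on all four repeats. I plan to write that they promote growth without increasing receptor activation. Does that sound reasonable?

**Best answer**

Activating ERBB4 variants can look normal after overnight starvation and a short pulse, yet show excess phosphorylation after days without EGF. Your westerns therefore cannot support that sentence.

Blot under your growth conditions. Withdraw EGF for eight days, keeping 10% serum and the other supplements, with and without 50 ng/mL neuregulin-1β throughout. Divide each variant's phospho/total ERBB4 by the corresponding wild-type ratio, and look for a repeatable increase. Include the known activator S303F, because negatives tell you nothing unless it stands out. Until then, write "undetermined".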